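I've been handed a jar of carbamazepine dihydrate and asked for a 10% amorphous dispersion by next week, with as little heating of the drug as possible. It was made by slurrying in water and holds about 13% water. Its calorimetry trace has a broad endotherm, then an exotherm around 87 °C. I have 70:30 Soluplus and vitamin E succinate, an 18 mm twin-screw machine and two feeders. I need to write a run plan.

The exotherm decides my layout. It suggests that dehydration leaves a disordered solid which soon crystallizes again. If I blend everything, that interval will pass while the Soluplus is too stiff to absorb anything. I need melt already waiting when the drug arrives.

I'll therefore run the carrier alone through two kneading blocks at 140 °C, then hold the drug port, remaining barrel and die at 60 °C. I must measure the incoming melt, which may be 5–10 °C warmer, and watch torque. The dihydrate enters from feeder two, with a 90° block immediately afterward and long-pitch elements beyond it. Without that block, I'd expect crystals even at low loading.

For 6 g/min dry throughput, I need 6 × 0.10 / (1 − 0.13) = 0.69 g/min of hydrate and 5.4 g/min of carrier. I'll start at 200 rpm, allowing about a minute from port to die. The jar stays sealed so that anhydrous seeds don't form.

Then I'll repeat with anhydrous drug and compare by polarized microscopy. Residual water, dissolution and stability will need separate checks.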